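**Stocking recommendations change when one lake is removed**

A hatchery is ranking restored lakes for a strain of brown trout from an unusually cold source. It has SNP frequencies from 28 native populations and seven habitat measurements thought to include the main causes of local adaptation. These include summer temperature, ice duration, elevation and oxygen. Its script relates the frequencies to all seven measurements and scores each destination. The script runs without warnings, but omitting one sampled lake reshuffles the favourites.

**Likely cause:** The script estimates the effects of correlated variables jointly from few populations. Cold lakes also tend to be high and frozen for longer, so the model has little basis for assigning an effect to one variable over another. Errors in those assignments enter the genomic offset and can leave it less predictive than simple habitat distance.

**Remedy:** Estimate each variable's effects in its own latent factor mixed model, then combine them. This counts overlapping effects repeatedly, but the steadier coefficients can more than compensate.

1. Standardize the seven variables into X, and reuse that scaling for the destinations.
2. Build the frequency matrix Y from all L SNPs passing quality and frequency filters. Outlier selection is unnecessary.
3. Set K by inspecting a genetic principal component analysis.
4. For every column k, call `lfmm2(Y, X[, k, drop=FALSE], K=K, effect.sizes=TRUE)@B` in R's LEA package. This is the essential change.
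5. Assemble the outputs as the seven columns of B.
6. Compute the geometric offset dᵀBᵀBd/L, where d contains the differences between source and destination, and favour low values. Do not total seven separate offsets, which drops the cross terms.

**Verification:** Repeat the omission test for every lake. Compare the ranking with squared Euclidean distance and with the component approach below. Report conflicts as uncertainty, since the case for separate fits rests on simulations.

**If the variables are only proxies:** This remedy is unproven for many highly correlated stand-ins. Consider jointly fitting the environmental principal components that explain about 95% of variance, with destinations projected onto the same axes. The discarded components may contain causal information.

**Limits:** Joint fitting can work well along smooth gradients or with only the causal variables. Offsets are less reliable for environmentally average sources and do not give survival probabilities. Choosing among strains for one lake goes beyond the evidence.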